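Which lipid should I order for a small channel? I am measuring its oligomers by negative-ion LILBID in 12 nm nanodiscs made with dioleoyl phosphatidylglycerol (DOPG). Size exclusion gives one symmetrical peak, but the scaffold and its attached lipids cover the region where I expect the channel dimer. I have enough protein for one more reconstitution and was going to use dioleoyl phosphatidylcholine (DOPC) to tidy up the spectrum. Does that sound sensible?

The usual move is to swap an anionic lipid for PC so that fewer salt bridges and hydrogen bonds hold it on, but those bonds give no apparent retention advantage on the scaffold. DOPC, DOPG and dioleoyl phosphatidylserine all leave about the same load.

Order dimyristoyl PG instead. Expect its short saturated chains to cut the count by nearly half, whereas PC stays high even with those chains. If your channel fits, an 8 nm disc should remove several more.

This pattern has not been widely checked, so try empty discs before spending your protein. Confirm that they are homogeneous, exchange them into 50 mM ammonium acetate near pH 7, and compare old and new preparations at one laser energy that releases scaffold monomers. On a mass axis, subtract the bare scaffold's full width at half maximum from that of the lipid-bearing monomer, then divide by the lipid mass. Check this spread-based count against resolved adducts.

Finally, test channel activity in the new lipid before trusting its oligomer distribution.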